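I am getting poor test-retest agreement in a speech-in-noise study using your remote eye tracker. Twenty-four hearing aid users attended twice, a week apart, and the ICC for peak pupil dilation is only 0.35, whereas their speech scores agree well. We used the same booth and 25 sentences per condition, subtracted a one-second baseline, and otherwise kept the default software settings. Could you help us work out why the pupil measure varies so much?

My best bet is that noise in the peak estimate is swamping fairly small differences between listeners. I would check these in order:

1. The peak may be unstable. Compare odd and even trials within each visit, since poor agreement there points to measurement noise. Export raw samples and reject trials with over 20 to 30% missing in the analyzed eye, counting blinks as missing. If the system is an SMI, don't rely on its tracking ratio for this, as long dropouts can be labeled as blinks without lowering it. Screen the baseline separately, since a bad one shifts the whole trial. Then interpolate brief blinks from about 50 ms before to 150 ms after, and low-pass filter at 4 to 10 Hz. Take the peak from the averaged trace, and also try mean dilation in a fixed window around sentence offset.

2. Listeners may have habituated. Good agreement within visits but smaller responses at the second suggests this, as does a consistency ICC well above the absolute agreement ICC. Add a practice list at each visit.

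3. Their state or the setup may have changed. Compare baseline diameters, and match time of day, caffeine, illuminance at the eye, head position and hearing aid program. Equal speech scores can conceal different effort.

If agreement stays low, pool conditions or use 40 to 50 sentences with breaks, and restrict conclusions to group effects. Report the confidence interval too, because with 24 people an ICC of 0.35 is compatible with roughly zero to 0.65.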